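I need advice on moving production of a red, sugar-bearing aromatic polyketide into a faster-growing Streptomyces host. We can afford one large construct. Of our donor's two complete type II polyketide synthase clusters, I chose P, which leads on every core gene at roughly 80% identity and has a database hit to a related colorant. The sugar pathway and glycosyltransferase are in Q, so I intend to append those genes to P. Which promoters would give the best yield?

Such scores come from aligning conserved genes, which reveal ancestry better than products. The real producer can lose every alignment and lack the related hit. Since Q has its own synthase plus the sugar genes, first assume it makes the whole colorant. Stronger promoters cannot fix the wrong backbone.

Experience with this inference is limited and mixed, so before ordering, confirm that deleting Q's ketosynthase stops production and complementation restores it. Then transfer all of Q, with and without a SARP family activator. A silent transplant alone would not show that P is needed.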